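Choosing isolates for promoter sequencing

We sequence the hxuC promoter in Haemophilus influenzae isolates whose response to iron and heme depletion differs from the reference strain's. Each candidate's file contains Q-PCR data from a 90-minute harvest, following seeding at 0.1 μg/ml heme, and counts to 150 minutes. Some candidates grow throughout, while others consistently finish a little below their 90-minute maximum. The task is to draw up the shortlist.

The usual approach ranks fold changes measured at peak counts, but starvation may already have made that RNA erratic, mimicking a regulatory difference.

1. Withhold rankings for isolates that later decline, however modestly, because their earlier samples are suspect too.
2. Reseed them with about 2 μg/ml heme. Confirm sustained counts and reproducible RNA at every harvest, since this amount may not suit every isolate.
3. Remeasure all candidates and the reference at one tolerated seed concentration before shortlisting. Otherwise, differences in preparation could pass for differences between strains.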